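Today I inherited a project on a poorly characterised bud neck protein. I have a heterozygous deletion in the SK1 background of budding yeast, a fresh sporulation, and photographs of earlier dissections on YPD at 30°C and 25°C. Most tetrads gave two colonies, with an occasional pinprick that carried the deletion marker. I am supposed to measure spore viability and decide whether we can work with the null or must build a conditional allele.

Spore survival reflects the medium as well as the genotype and temperature. In W303, hof1Δ spores die on rich plates at 25°C, while most grow on synthetic glucose plates in the same incubator. All my photographs show YPD, so I cannot assume this deletion has had its best chance.

That precedent is one gene in one background, with no known mechanism, so I need to check whether it applies here. I will divide this sporulation among four conditions: YPD and synthetic complete glucose agar, each at 25°C and 20°C. The synthetic plates will have all supplements and no selection, so wild-type sisters can serve as controls. Spores will go directly onto their test plates and get about a week, or longer if growth is slow.

For each condition, I will divide marked colonies by unmarked colonies, looking for a value near one. If synthetic wins, I will also score, patch, cross and grow stocks on it, freezing several typical segregants early. If cool YPD recovers them well, I will use that. The conditional allele can wait for these counts.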